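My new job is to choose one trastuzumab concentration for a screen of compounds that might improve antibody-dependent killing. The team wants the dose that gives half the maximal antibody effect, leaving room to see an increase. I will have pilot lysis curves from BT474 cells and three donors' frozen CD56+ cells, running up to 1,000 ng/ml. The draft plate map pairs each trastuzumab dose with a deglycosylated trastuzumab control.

The halfway dose depends on the height of the curve, so I need the right zero first. Those paired wells invite subtraction, but deglycosylated trastuzumab can drive killing by primary CD56+ cells at high concentrations. Taking that away would lower the apparent maximum and could lead me to choose too small a dose for the entire screen.

I will add wells with effectors and targets only, and subtract their lysis from each curve within each donor. Then I will fit the intact antibody's corrected curve and find the concentration giving half its plateau.

I cannot assume our control lot is active, since the evidence concerns one preparation. The paired titration will tell me, provided I also include antibody-treated targets without effectors. What matters for the screen is whether the lot matches the antibody-free wells in all three donors at my chosen dose while trastuzumab kills. If so, I can keep it there, while reporting any activity higher up. Otherwise I will validate F(ab')2 fragments.

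I will choose the screening dose from the curves corrected with antibody-free wells.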